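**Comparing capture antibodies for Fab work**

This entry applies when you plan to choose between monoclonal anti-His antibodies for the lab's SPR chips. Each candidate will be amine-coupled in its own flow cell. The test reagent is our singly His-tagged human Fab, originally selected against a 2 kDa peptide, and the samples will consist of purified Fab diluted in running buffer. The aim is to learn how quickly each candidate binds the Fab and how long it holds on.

Use an ordinary global 1:1 fit of the complete curves. Some His-tagged Fabs on anti-His chips give a falling association signal when antigen is injected over them at high concentration, and those experiments call for trimming and separate fits. That effect depends on antigen. These samples contain only Fab and buffer, so there is no antigen to act on either the active or the reference surface.

1. Couple each candidate at low density, aiming for a maximum Fab response of about 50 RU. A sparse surface keeps delivery of Fab from limiting the observed rate.
2. Activate and block one flow cell without antibody. It serves as the reference for bulk refractive index changes.
3. Measure the Fab concentration and prepare a two-fold series spanning about one tenth to ten times the expected KD. The fitted on-rate depends directly on these concentrations.
4. Inject each dilution in duplicate, with buffer blanks among the samples. Allow enough time for the upper curves to bend toward a plateau and for dissociation to give a clear decay, because those shapes determine the rates.
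5. Regenerate between cycles as the antibody supplier recommends, so that each injection begins with empty sites.
6. Subtract the reference trace and then the blank. This removes bulk shifts and systematic drift.
7. Fit association and dissociation together across all concentrations, sharing kon, koff and the maximum response for each candidate. Each Fab carries one tag, which makes 1:1 binding the appropriate model, and the full curves constrain it best.
8. Calculate KD = koff/kon and the half-life, ln(2)/koff. The half-life expresses how long the surface retains a Fab.

Enter the global fit values in the reagent log, and choose the antibody with the longest half-life among those that load enough Fab within your normal capture time.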